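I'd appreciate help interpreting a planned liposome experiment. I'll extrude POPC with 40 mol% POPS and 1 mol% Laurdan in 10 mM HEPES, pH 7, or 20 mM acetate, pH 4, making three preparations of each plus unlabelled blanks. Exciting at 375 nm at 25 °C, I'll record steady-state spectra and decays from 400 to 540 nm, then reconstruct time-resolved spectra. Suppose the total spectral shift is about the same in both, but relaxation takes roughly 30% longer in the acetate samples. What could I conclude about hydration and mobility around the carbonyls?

You could conclude that hydration around the carbonyls is about the same, while the hydrated carbonyl groups are less mobile in pH 4 acetate, provided the 30% exceeds the scatter among preparations.

The total shift reports the polarity, and hence the hydration, around Laurdan, whereas the relaxation time reports how quickly those surroundings rearrange. Slower relaxation fits partial protonation of the serine carboxylates, which reduces headgroup repulsion and allows tighter packing.

Could the acid instead protonate Laurdan's dimethylamino group and move the probe to another depth? That nitrogen is conjugated with an aromatic ketone, making it a very weak base, with a pKa of roughly 3 or below in water. The anionic surface concentrates protons, but burial in the bilayer strongly favours the neutral form. Any protonated molecules would also lose the charge-transfer absorption that you excite at 375 nm, so they would contribute essentially no signal. A real change in depth should alter the total shift too, and yours is unchanged. The slowing can be read as reduced local mobility.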